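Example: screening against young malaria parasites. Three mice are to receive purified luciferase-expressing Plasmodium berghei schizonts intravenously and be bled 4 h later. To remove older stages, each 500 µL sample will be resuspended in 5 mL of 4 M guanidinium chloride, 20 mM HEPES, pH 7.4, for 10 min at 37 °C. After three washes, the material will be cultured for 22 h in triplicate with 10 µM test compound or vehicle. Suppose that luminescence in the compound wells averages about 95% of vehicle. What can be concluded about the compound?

Your readout depends on rings surviving the guanidinium step, so that is the part to examine. Selective lysis of older stages relies on their greater permeability to solutes in a roughly isotonic solution, which for this salt is about 0.15 M. After adding your sample, you would still have about 3.6 M, which is severely hypertonic and strongly denaturing. Ten minutes at 37 °C should destroy red cells and parasites of every stage, and washing cannot reverse that.

Both sets of wells would then contain dead material, with no development or new luciferase synthesis. Two background readings can easily give a ratio of 95%, so normalising to vehicle would hide the failure.

You could conclude nothing about the compound, including that it is inactive. I would omit the guanidinium, since purified schizonts should already give mostly young rings at 4 h. If older stages remain a problem, remove them on a density gradient or magnetic column. Before repeating the screen, confirm that vehicle cultures mature on smears, that their raw luminescence rises well above both the starting value and uninfected blood, and that dihydroartemisinin suppresses that rise.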